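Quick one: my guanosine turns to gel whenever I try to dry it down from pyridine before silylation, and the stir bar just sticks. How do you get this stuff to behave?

I'd skip the pyridine evaporation. Guanosine self-associates and gels readily, and it doesn't need to dissolve before you silylate it.

1. Dry it as a thinly spread powder under good vacuum at about 80–100 °C overnight, since it often comes as a hydrate. Use gentler heat if it already carries protecting groups.
2. For TBS protection, add the powder gradually to stirred dry DMF, about 10 mL per gram, containing two equivalents of imidazole per equivalent of silyl chloride.
3. Add the silyl chloride to the slurry, using about 4.5–5 equivalents if you want all three hydroxyls protected. It should thin as the product forms, usually overnight. Warming to 40–50 °C helps, unless you need selectivity.
4. Use a wide flask and a large oval stir bar, or an overhead stirrer above about ten grams.

If your procedure needs pyridine, as in transient TMS protection, suspend the oven-dried powder in it and add the reagent directly. Should you still want an azeotrope, evaporate from toluene, in which guanosine stays a solid.

Your current gel should be recoverable. Add toluene, break it up with a spatula and evaporate, repeating until you have a powder. Put a bump trap on, because it tends to fly at the end.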